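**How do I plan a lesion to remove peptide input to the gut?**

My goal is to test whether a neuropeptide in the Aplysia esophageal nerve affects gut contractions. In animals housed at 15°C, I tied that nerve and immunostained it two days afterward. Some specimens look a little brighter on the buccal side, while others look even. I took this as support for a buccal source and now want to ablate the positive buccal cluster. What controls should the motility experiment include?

Your first control is to establish that the cluster supplies those fibers. If they mostly arise in the gut, ablation will leave them intact, and unchanged motility would tell you little about the peptide.

Two days is too early for a dependable answer. Also, the accumulation predicted by axonal transport may be absent altogether. What identifies the source is loss of staining in the disconnected stretch, probably from slow degeneration.

Tie one nerve tightly in new animals, spare the other, and fix on the third day, at 72 hours. Process the pair together and score both stretches against the spared nerve. If the gutward stretch fades, a central source is supported. If the buccal stretch fades, most cell bodies are peripheral and you should rethink the lesion. If neither does, extend the wait, since this timing has been worked out only narrowly.

Next, backfill with biocytin toward the indicated source and immunostain, repeating because small cells often fail to fill. If your cluster is double-labeled, proceed with sham-operated controls and verify each ablation histologically.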